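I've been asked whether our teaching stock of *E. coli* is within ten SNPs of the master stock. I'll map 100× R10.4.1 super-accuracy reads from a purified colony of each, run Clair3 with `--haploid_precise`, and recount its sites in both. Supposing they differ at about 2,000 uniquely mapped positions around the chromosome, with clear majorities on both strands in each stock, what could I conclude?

I'd be checking only the survivors of a strict rule, and strict rules shed unusual true cases. This option drops real SNPs that Clair3 mislabels as heterozygous, and recounting can't retrieve a site that was never listed. For a distance near ten, I'd want a second caller's candidates, because letting in every heterozygous call adds more mistakes than it corrects.

To mislead me, however, those losses would have to pull the distance below the limit. My 2,000 differences would each rest on reads from both stocks, so none would come from mistaking a missing call for reference. Any dropped sites could only add to a total that is already far too high. I'll run the usual pipeline and, given that result, report that the teaching stock doesn't match.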